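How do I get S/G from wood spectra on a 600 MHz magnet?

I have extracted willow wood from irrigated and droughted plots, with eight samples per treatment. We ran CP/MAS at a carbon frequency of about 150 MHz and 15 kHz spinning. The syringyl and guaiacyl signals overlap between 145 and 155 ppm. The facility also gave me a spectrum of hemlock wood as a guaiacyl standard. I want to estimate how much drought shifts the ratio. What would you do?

Use a constrained peak fit, and resist subtracting that hemlock spectrum. Matching softwood to your 148 ppm shoulder and calling the leftover signal S tends to cut ratios roughly in half and squeeze them together. You might get the direction of a drought effect right while badly understating its size. The probable explanation is that softwood G has a 153 ppm shoulder that hardwood G does not match, so some real S disappears. Fitting gives much better agreement with HSQC and pyrolysis mass spectrometry.

At your field and spinning rate, first verify that S and G cross-polarize equally well, or reacquire with multiCP.

Build the model from an S peak at 153 ppm (carbons 3 and 5), G peaks at 148.5 and 146.5 ppm (carbons 3 and 4), and whatever else overlaps the region. Choose pseudo-Voigt shapes, initially 90% Gaussian and 10% Lorentzian. The best starting positions and widths come from 2D carbon correlation spectra of 13C-enriched wood. Failing that, widths from the hemlock and your most S-rich willow are sensible, though that shortcut is untested.

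Optimize on one representative willow, permitting shifts of only about 0.1 ppm from established positions and small width and shape adjustments. Now comes the essential part: lock all of those, and fit both treatments with nothing but amplitudes free.

For each sample, take areas and compute S/G = A(153) / [A(148.5) + A(146.5)]. The two carbons per unit cancel. Redo the whole thing about seven times with new starting conditions, from 90% down to 10% Gaussian, and quote the mean and standard deviation. A deviation around 0.1–0.2 is normal and tells you about fit sensitivity only.

This approach rests on poplar, and labs have not all had the same success. Look at the residuals for your top and bottom ratios, and run HSQC on several willows as a supporting, semi-quantitative check. Don't calibrate to thioacidolysis, which sees only ether-linked units and tends to read high.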